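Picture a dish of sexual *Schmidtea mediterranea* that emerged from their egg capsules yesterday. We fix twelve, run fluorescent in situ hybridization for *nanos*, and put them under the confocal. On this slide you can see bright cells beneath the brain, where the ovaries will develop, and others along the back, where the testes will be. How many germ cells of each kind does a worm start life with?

You will want to count everything that glows. Along the back, that works. Near the brain, your answer would be about two and a half times too high, because some three in five of those cells lack *piwi-1*. We think they are somatic, although their identity is unconfirmed. So put *piwi-1* in a second channel, step through the sections, and accept a cell only when both transcripts surround one nucleus. Tally the rejects to see the excess for yourselves. And please don't swap in *klf4l*, since little more than half of these female germ cells express it.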